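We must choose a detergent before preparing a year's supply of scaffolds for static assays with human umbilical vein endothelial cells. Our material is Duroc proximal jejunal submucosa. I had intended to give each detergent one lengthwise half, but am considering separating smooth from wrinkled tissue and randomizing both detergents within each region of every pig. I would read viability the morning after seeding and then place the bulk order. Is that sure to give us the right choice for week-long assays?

The next-morning reading is what catches my eye. Because of it, the answer is no: the day-1 ranking of detergents can reverse by the end of a week.

Your new allocation is right, so keep it. These cells can survive much better on smooth than on wrinkled submucosa, even when both meet the DNA limit and look alike histologically. With one half per detergent, that advantage could lead you to stock a year's worth of the poorer scaffold, however many pigs you tested. Running both detergents in both regions removes that confounding.

Strip the serosa, cut along the visible boundary and randomize as you propose. Carry all four groups to day 7, then calculate each pig's detergent difference separately for each region. Smooth tissue with the Tergitol 15-S-9 protocol is the starting choice in your system, where it gives better one-week viability than the Triton X-100 version.

Hold the order for a week, and buy on the day-7 comparison in the region you will stock.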